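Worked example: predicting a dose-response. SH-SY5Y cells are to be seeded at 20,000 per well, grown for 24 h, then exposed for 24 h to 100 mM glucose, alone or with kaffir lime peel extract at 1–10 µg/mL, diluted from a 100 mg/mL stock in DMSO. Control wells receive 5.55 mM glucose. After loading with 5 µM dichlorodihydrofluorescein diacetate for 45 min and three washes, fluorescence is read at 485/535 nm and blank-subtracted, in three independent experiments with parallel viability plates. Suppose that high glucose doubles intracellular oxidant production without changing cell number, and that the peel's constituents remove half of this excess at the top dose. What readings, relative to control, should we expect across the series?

I picture myself as a cell that has settled for a day when the glucose arrives. Roughly 95 extra milliosmoles per litre shrink me, I recover volume, and over the following hours my oxidant production doubles. Some of that may be osmotic stress, which a mannitol control would reveal, but this affects the explanation rather than the reading.

With the extract comes DMSO, which can scavenge radicals. How much do I meet? The top dose is a 10,000-fold dilution, so I see 0.001–0.01%, at most about 1.4 mM. To distort the curve, it would have to remove a noticeable share of my oxidants, yet it competes poorly with my own contents for hydroxyl radicals and barely touches peroxide. At a tenth of the customary 0.1% vehicle level, it is unlikely to matter.

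Next I spend 45 minutes taking up dye, followed by three washes. If my treatment has been removed, do I recover before being measured? I would have to reset early in loading, whereas a day's changes to my mitochondria and antioxidant defences should generally take hours to fade. Oxidised dye also accumulates throughout loading, so a prompt read should still reflect my treated state. Cell number is unchanged, so the wells are comparable.

Taking control as 100%, I expect about 200% with high glucose alone, falling to about 150% at 10 µg/mL extract. Lower doses should lie between these, with 1 µg/mL at roughly 195% and 5 µg/mL at roughly 175% if the response is near linear.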